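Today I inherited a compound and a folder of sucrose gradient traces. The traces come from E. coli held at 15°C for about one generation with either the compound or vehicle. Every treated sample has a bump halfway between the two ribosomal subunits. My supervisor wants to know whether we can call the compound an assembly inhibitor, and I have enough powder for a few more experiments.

My first instinct is to call the bump an unfinished 50S, but position cannot establish that. Even vancomycin, which attacks the wall, can leave a ~40S particle after a generation in this cold. Lysis might explain it. Little is known about how general the effect is, so I need to look for it myself.

1. I will measure MICs and doubling time at 15°C. Every time point gets four cultures: vehicle, compound, erythromycin and vancomycin. Either antibiotic may add peaks.

2. Timing is the biggest gap in the folder. I will add [14C]-uridine together with each drug and collect at about 1%, 15% and 100% of a doubling, recording radioactivity and A260. An assembly block can show in new RNA within minutes. A bump confined to the last sample could be damage.

3. I will watch for falling turbidity and released RNA. If cells break open, or vancomycin develops its own bump, I will compare earlier samples.

4. Primer extension will give me 5′ processing as immature/total for each rRNA. I need matching vehicle fractions, since normal free 30S holds much more unprocessed 16S than 70S does. Absolute 16S and 23S amounts will tell me which subunit the bump belongs to.

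5. I will quantify its proteins by mass spectrometry against 15N-labeled ribosomes. Missing late binders could mean degradation, so I also want to find assembly factors such as DeaD or RbfA.

6. To see whether it matures, I will wash out the drug, add a 1000-fold excess of unlabeled uridine, and follow the label for three hours. A vehicle chase is essential because leftover label can keep entering ribosomes for roughly half an hour.

7. Before writing "direct inhibitor", I will verify that bulk translation, cell-free translation and ribosomal protein synthesis remain intact above the MIC. Starving assembly of proteins would also produce abnormal particles.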